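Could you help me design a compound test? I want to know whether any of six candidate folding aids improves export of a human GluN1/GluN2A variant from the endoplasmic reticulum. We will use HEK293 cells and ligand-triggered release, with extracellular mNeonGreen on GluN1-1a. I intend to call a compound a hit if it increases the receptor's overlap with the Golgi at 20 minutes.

I would define hits by what reaches the plasma membrane. Rat GluN1/GluN2A gets there in HEK293 cells within about an hour while its Golgi signal stays flat. Human subunits also arrive at the surface, and if they share that flat curve, your rule could discard a compound that works.

Start with human wild type, both because the flat curve is known for rat and because outcomes vary from lab to lab. Sample 0, 15, 30 and 60 minutes, recording surface label and the ratio of mean receptor intensity inside versus outside the Golgi. Add GluN1/GluN3A, whose ratio should increase. If it doesn't, or nothing surfaces, sort out release and staining.

For the compounds, release with 1 µM ligand for an hour, fix for seven minutes in 4% paraformaldehyde, and apply anti-mNeonGreen and a far-red secondary without permeabilizing. Refix, then divide background-corrected far-red by green in each cell. Include vehicle, released wild type and no-ligand wells. Advance the compounds that lift the variant's ligand-dependent surface signal above vehicle.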